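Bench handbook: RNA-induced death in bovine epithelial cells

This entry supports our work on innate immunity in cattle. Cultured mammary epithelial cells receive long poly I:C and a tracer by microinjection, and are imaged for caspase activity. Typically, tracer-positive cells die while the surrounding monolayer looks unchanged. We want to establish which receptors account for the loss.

1. Inject TRIF-deficient and PKR/TRIF-deficient cells alongside PKR-deficient and unedited cells. This matters most because a cytoplasmic needle and an unaffected monolayer cannot exclude endosomal sensing within the recipient. In HeLa, PKR lowers cFLIP, allowing TRIF signalling to kill through caspase 8.

2. Score the same cells repeatedly over 3 to 24 hours. Partly protected cells may catch up by the end.

3. Repeat after six hours in 20 µM chloroquine, and separately in 20 mM ammonium chloride, to test dependence on acidic endosomes. Stain for G3BP1 and TIAR, because losing PKR activation could also explain protection.

4. Offer 5 µg/ml poly I:C in the medium with and without cFLIP knockdown, including knockdown alone. Testing external RNA by itself understates the endosomal contribution. Suspect cooperation when the combined surviving fraction falls below the two separate fractions multiplied together.

5. Blot both cFLIP isoforms and cleaved caspase 8, and confirm receptor identity by deleting TLR3. The drugs are nonspecific, and bovine cells may differ from HeLa in TLR3 and cFLIP levels.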